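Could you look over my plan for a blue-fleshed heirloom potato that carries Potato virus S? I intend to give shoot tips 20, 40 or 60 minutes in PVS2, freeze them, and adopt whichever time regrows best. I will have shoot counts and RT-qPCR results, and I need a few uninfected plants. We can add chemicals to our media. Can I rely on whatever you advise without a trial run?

You can count on those exposures generally leaving virus S, however well the tips regrow. Grow shoots on 100 mg/L ribavirin for four weeks, then freeze tips after 60 minutes in PVS2. That is dependable enough to start directly: expect roughly 10–30% regrowth, with most regenerants clean. Freezing alone after 135 minutes would need a trial against your usual time, since it kills at least 95% of tips and its occasional successes rest on very few plants. Use ribavirin, and keep plants that test negative at three months and again after three greenhouse months.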